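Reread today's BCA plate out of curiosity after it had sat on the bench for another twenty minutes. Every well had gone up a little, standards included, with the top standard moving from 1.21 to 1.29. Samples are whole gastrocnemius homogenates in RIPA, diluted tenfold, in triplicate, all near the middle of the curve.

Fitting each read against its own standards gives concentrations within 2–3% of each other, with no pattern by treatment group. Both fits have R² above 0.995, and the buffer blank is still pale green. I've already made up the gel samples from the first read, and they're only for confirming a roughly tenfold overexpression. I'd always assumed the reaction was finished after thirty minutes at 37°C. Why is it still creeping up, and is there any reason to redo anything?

There is no reason to redo anything, so go ahead with the gel samples you made from the first read.

The BCA reaction has no true endpoint. Protein reduces copper(II) to copper(I), which binds BCA to give the purple colour. Cysteine, tyrosine and tryptophan react readily, but the peptide backbone contributes more slowly, and that part is still incomplete after thirty minutes at 37°C. The recommended incubation simply gives enough colour to measure, and cooling to room temperature slows development enough to read a plate consistently. Your top standard rose about 7% in twenty minutes, which is unremarkable, particularly for a plate that started out warm.

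Because standards and samples develop together, fitting each read against its own standards cancels nearly all of the drift. Your 2 to 3% difference is about the size of ordinary pipetting error and has no bearing on confirming a tenfold overexpression.

For future plates, keep including standards on each one, add the working reagent quickly across the wells, and read after a consistent cooling time of about five minutes. The continuing reaction can even be useful: if samples are ever too faint, you can incubate the whole plate longer and reread it, provided the standards stay within the reader's range.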